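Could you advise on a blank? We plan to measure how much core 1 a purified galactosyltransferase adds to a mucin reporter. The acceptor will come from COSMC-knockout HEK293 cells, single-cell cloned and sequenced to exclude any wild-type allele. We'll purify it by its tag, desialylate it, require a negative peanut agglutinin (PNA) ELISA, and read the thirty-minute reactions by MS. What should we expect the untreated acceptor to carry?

Most people would worry about unedited cells in the culture, but your cloning and sequencing take care of that. I'd look instead at the fact that your zero depends on handicapping an activity whose source remains. A handicapped protein often does a little work, and a sensitive readout picks it up. In the yeast proteasome, shortening one docking tail by a residue makes it look dispensable, possibly because the stub still binds. Its role appears only when all three docking residues go.

Your cells lack the chaperone but still encode the synthase, C1GALT1, and a fraction may fold without COSMC, though this hasn't been tested. Any core 1 made in the cell would be credited to your added enzyme, so a feeble or inactive preparation could look active.

Expect mostly Tn, possibly with a little core 1, even when the ELISA is negative. Reports are mixed and there is no dependable figure, so check each lot. Search the untreated acceptor for both HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da), exactly as you search the reactions. Confirm candidates by a 162.0528 Da step above the all-Tn precursor and an oxonium ion at m/z 366.140, and judge activity against that baseline. If you need a blank with no core 1, produce the acceptor in C1GALT1-knockout cells and verify it in the same way.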